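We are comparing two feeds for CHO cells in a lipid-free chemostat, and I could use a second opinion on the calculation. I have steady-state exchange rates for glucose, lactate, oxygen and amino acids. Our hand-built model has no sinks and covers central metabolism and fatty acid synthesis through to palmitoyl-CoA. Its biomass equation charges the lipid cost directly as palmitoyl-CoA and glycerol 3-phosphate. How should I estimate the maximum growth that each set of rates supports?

Ordinary flux balance analysis will do this. Convert the rates to mmol per gram dry weight per hour, and bound each measured exchange by its uncertainty interval. Allow the remaining medium ingredients within their supply rates, block other uptake, and include your maintenance ATP requirement. Maximise biomass separately for each feed.

An extra acyl pooling step is needed when biomass depends on placeholder chains that are disconnected from fatty acid synthesis, as with the three Rtotal forms in Recon3D 3.01 on lipid-free medium. Your biomass consumes palmitoyl-CoA itself, which your network produces, so there is no missing link and you can keep the reactions as written.

Compare each maximum with the dilution rate, which equals growth at steady state if cell death is negligible. If the maximum falls short, review the rate measurements, biomass composition and maintenance cost. Vary the inputs within their errors before ranking the feeds, and use flux variability analysis before claiming that an internal pathway differs between them, since several flux patterns may support the same growth.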